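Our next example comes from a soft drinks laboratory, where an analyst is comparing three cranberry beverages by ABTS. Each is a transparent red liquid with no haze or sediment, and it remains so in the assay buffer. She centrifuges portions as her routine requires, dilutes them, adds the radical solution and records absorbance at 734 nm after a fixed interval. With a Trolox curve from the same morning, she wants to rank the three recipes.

Can she use those readings? Ask yourselves what the centrifuge could have taken away. Had these been smoothies, it would have pelleted fruit fragments along with any antioxidants they carried, and those compounds would never have met the radical. We would then want to react the uncleared sample and filter immediately before measuring.

But you heard that these drinks were transparent and free of sediment from the outset. The liquid she pipetted after spinning was essentially the liquid in the bottle. She can use her data as they are.

So we do the ordinary calculation. Percentage inhibition is 100 × (1 − sample absorbance / control absorbance), where the control contains radical and solvent, and any background from the drink has been subtracted. Fit inhibition against Trolox concentration. For each beverage, subtract the intercept from its inhibition, divide by the slope and multiply by the dilution factor.

She then ranks the recipes by Trolox equivalents, provided that the readings lie within the curve and the differences exceed the uncertainty of her replicates.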